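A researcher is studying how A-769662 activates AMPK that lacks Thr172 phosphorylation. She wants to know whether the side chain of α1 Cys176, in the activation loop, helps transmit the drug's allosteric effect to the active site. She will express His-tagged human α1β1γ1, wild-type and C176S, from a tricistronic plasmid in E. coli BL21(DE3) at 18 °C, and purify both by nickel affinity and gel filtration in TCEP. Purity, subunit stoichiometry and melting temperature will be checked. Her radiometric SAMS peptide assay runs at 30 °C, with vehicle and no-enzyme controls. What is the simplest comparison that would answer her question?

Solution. The natural comparison is the response of wild-type and C176S to A-769662, each relative to its own vehicle rate. It reports on transmission only if the two proteins otherwise reach the assay in an equivalent state.

E. coli lacks the upstream kinases for Thr172, so both preparations should be essentially unphosphorylated there, as intended. Oxidation of Cys176 could distinguish them artificially, but TCEP makes that unlikely. Gross misfolding or subunit loss would appear in the planned stoichiometry and melting measurements, which will also show whether 30 °C is tolerated.

Those checks would miss another modification acquired in the bacteria. AMPK autophosphorylates β1 Ser108 during expression, and that phosphate helps form the drug pocket between the kinase domain and the carbohydrate-binding module. Activation without Thr172 phosphorylation depends strongly on it. Since the enzyme installs this phosphate itself, an activation loop mutation that lowers basal activity could yield protein with less phospho-Ser108. The mutant would then be pure, intact and stable, yet respond poorly because its drug site was incomplete. That would look just like a failure of transmission. Expressing results as fold activation would not correct it, and extra drug cannot be assumed to compensate.

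She should therefore compare A-769662 concentration-response curves for wild-type and C176S preparations with matched Ser108 phosphorylation, reporting absolute rates alongside fold activation. The one necessary addition is to measure that occupancy in both, for example by mass spectrometry with the site confirmed on the peptide. If they match, she can proceed directly. If they differ, she should let both autophosphorylate with MgATP, remove the nucleotide, and confirm that Ser108 now matches and Thr172 remains unmodified.

With occupancy matched, a lower plateau of activation with preserved basal activity would support a role for the side chain in transmission. A shift in potency alone would be ambiguous, while overlapping curves would show that serine suffices. Unequal phosphorylation is only a risk, but it is plausible enough that a weak mutant response cannot be trusted without this measurement.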